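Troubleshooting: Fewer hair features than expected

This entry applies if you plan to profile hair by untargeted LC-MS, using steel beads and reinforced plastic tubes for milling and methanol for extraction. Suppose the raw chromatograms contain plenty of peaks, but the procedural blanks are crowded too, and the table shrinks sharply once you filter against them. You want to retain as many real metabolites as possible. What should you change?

Look first at where the methanol is added. Extracting in the milling tube gives more contamination than extracting powder that has been moved to a clean one. The likely reason is that beads scratch the wall and the solvent then extracts the plastic, although ordinary leaching or bead residue could be responsible. A dry transfer helps in all three cases. Loosening the filter would only admit contaminants along with the metabolites they overlap.

Prepare fresh samples as follows. Steps 4 and 5 are the essential ones, while the other settings are one workable choice.

1. Rinse each milling tube three times with 1 mL of methanol. Wash the beads three times with water and three times with isopropanol, and let tubes and beads dry.
2. Dry the washed hair under vacuum until its mass stops changing. Allow about five hours, as hair that feels dry still contains water.
3. Cut it to about 1 cm and mill it dry with three beads for roughly 30 seconds. Running a Mini-BeadBeater-24 for longer does not yield more features.
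4. Transfer the powder alone to a clean, tared Eppendorf tube. Leave whatever clings to the wall, and do not scrape or rinse it across.
5. Weigh the powder before any solvent is added.
6. Add 1 mL of methanol, sonicate for an hour on ice, and centrifuge.
7. Dry the supernatant and take it up in 100 µL of 1:1 acetonitrile and water.
8. Take blanks through the whole sequence, including milling and a mock transfer, because a little contamination may remain.
9. Filter against these new blanks. A usable rule is to reject features below three times their blank intensity.
10. Divide the surviving intensities by each sample's transferred mass to correct for lost powder, and use this table in place of the old one.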